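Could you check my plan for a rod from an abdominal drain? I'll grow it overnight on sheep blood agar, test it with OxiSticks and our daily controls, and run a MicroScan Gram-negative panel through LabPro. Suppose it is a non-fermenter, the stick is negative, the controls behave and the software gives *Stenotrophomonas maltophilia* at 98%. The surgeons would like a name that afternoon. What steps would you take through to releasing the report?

On those results, I would release it as *S. maltophilia* after the routine checks.

The time to hesitate is when a possible *S. maltophilia* has been entered as oxidase positive. That entry is a component of the biotype code and can be enough to produce another non-fermenter's name. Some isolates do read positive with OxiSticks and negative afterward with Bactident, so a name that depends on a positive deserves a side-by-side retest on fresh growth.

Your stick would be negative. Whatever lies behind those conflicting readings, there would be no positive entry in your code to divert the identification. Follow your normal procedure:

1. Start from well-isolated colonies of one type on the overnight plate, so that the oxidase test and the panel describe the same organism.
2. Perform the OxiSticks test and read it within the time given in the insert. Check that the positive and negative controls give their proper reactions, and write down the isolate's result as you see it.
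3. Prepare the inoculum, fill the panel and incubate it as the manufacturer directs. Streak your usual purity plate from the same suspension.
4. When the panel is ready, check its control wells and make sure that the purity plate shows a single colony type.
5. Enter the observed negative oxidase result in LabPro, and check that the entry and specimen number match your worksheet.
6. Review the name and its probability. Anything from 85% upward counts as high, so 98% would clear the mark comfortably, and the name would fit an oxidase-negative non-fermenter.
7. Save the biotype number, probability and oxidase reading in the record, and handle susceptibility reporting under your standard rules for this species.

This isolate would need no second oxidase product, alternative biotype lookup or extra day of culture. Authorize the identification and give the surgeons the name that afternoon.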